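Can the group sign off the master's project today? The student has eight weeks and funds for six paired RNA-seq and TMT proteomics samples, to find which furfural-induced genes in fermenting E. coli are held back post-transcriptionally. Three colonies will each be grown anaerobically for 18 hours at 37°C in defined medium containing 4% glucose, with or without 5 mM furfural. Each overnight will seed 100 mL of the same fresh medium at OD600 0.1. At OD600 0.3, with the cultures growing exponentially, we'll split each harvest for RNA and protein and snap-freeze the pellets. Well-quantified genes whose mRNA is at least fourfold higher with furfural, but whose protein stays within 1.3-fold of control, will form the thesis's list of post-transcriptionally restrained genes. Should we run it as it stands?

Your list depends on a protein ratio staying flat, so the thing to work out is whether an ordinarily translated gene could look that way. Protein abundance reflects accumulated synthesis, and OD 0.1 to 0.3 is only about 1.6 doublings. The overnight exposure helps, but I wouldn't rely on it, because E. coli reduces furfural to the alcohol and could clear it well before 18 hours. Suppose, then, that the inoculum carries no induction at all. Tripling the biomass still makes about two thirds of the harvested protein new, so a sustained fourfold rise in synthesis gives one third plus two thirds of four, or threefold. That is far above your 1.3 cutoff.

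Is a third of the biomass necessarily a third of each protein, though? I have assumed that the overnight cells have the composition of growing controls, and you haven't measured that. A stable protein made heavily overnight and little afterwards could be mostly inherited at harvest, long after its mRNA had decayed. If that happened in your control, you would see low mRNA beside abundant protein, and real induction by furfural could appear to produce no extra protein.

Which genes are affected can't be reasoned out from your design. Going by the few experimental results available, untreated fermenting overnights can switch on the same genes that aldehydes induce, sometimes more strongly than treated overnights do. How much of your list this would explain is uncertain, but matching the media doesn't protect you, and your six harvests couldn't distinguish it from restraint.

Don't run it as it stands. Dilute each overnight to OD600 0.01 in its own fresh medium, grow it to 0.3, then repeat that once and harvest. The 900-fold increase, nearly ten doublings, leaves about 0.1% of the biomass inherited and needs no extra sequencing or proteomics. Try the growth schedule first with OD readings alone, because a thin inoculum may lag in 5 mM furfural.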